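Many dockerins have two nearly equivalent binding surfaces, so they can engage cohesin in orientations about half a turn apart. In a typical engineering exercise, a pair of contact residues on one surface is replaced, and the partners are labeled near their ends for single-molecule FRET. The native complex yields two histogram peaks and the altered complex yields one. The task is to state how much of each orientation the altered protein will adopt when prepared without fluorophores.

These histograms cannot settle the matter. A fluorophore, including one at a chain end, may destabilize a single orientation. The native complex can absorb this cost and retain both peaks, whereas a slightly weakened variant loses one. The orientation that appears abolished may therefore account for most of the unlabeled complexes.

The essential control is to examine the variant itself, labeled and unlabeled, by a second method. Where the orientations differ mechanically, use force spectroscopy.

1. Anchor each partner at a defined site, and accept only curves in which both partners' marker domains unfold.
2. Assign orientations from entire curves, since a strong complex can break at low force after a stabilizing domain unfolds.
3. Confirm that the fractions hold across pulling speeds.
4. Express each fraction f as f/(1−f). The labeled value divided by the unlabeled value measures the fluorophore's effect.
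5. Quote the unlabeled fraction, ideally beside that of the unlabeled native complex.

Brief contacts may reflect association rates more than equilibrium, so vary the contact time if the intended use involves long incubation.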